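## Matching filament thresholds do not show that threshold is spared

In mouse single-fiber skin-nerve recordings, a treatment can reduce firing to controlled force steps while leaving median von Frey filament thresholds identical. The tempting conclusion is that it acts only on suprathreshold responses.

That inference is unsafe. Filaments deliver discrete forces, so medians can tie despite real differences, and a nonsignificant difference does not establish equivalence.

## Measure threshold on a ramp

A continuous, feedback-controlled force ramp is a workable alternative. It detects threshold increases in slowly adapting C, Aδ and Aβ fibers in mouse glabrous skin ex vivo.

1. Keep the preparation in oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05. Locate single receptive fields with a blunt glass probe.
2. Classify fibers by conduction velocity: C below 1.2, Aδ 1.2–10, and Aβ above 10 m/s. Record 2 minutes of baseline.
3. Using a flat, circular 0.8 mm tip, ramp from 0 to 100 mN over 10 seconds. Take the force at the first spike as threshold.
4. Measure firing separately at 2, 5, 10, 20, 40, 100 and 150 mN, for 10 seconds each, 1 minute apart.
5. Compare treated and control fibers within each class, and report the threshold difference with a confidence interval.

## Why the methods might disagree

Threshold depends on contact area and loading rate. The ramp might catch shifts that filaments miss, possibly because its broad tip loads the receptive field more evenly or because its force is continuous. However, the methods have not been compared directly, and an unchanged filament threshold may simply mean that a treatment is too weak to move it. Either way, the ramp's confidence interval shows how large a shift remains plausible.

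To check whether filaments suffice in your system, apply both methods to the same treated and control fibers, blinded and in counterbalanced order. A clear shift on the ramp alone favors the ramp, while a shift on both means filaments suffice for that effect.

## Where this applies

The procedure uses a custom stimulator on the glabrous skin-tibial nerve preparation. It is untested for rapidly adapting fibers, hairy skin and threshold decreases, so treat the settings as starting values there. Behavioral von Frey testing and force-step firing measurements remain valid.

By default, measure threshold on a ramp before calling an effect selectively suprathreshold. Report the reduced firing, and treat apparently unchanged thresholds as unresolved until the ramp's confidence interval excludes a meaningful shift.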